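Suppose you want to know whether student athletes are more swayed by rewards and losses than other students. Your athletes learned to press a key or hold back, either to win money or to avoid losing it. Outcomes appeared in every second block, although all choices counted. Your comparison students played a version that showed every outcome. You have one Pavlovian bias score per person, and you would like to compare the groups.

First rescore the athletes by block type, using accuracies: (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Compare groups on feedback blocks only, remembering that the versions still differ. Expect hidden outcomes to raise the score, perhaps by 40%, because pressing drops mainly for loss cues. Overall accuracy can even improve, so pooling could manufacture a group difference without warning. That size rests on thin evidence, so check all four conditions in both block types yourself. Any rise could reflect either a weaker sense of control or greater caution.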